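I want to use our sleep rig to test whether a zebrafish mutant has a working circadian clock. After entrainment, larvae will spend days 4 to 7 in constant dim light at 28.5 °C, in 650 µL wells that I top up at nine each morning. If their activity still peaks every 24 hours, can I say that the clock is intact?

Not yet, because your maintenance has a 24-hour period too. Whenever evaporation is corrected on a timetable, dissolved material rises and falls on that timetable. Your fish get a slow increase in salt, then a sudden dilution and a disturbance at nine. The salt changes probably contribute to the weaker behavior reported in refilled plates, and I would suspect that the routine could also drive a daily peak, making a clockless mutant look rhythmic.

Seal the plate so that you needn't visit it. Despite appearances, larvae at these ages tolerate being closed in. Fill to the rim, dry the rims, and press optical qPCR film around each well, then set your thresholds. Include spare larvae, because wells with bubbles can track unreliably and must be excluded. Leave the box shut until day 7, recheck for bubbles and leaks, and judge rhythmicity from the remaining wells.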